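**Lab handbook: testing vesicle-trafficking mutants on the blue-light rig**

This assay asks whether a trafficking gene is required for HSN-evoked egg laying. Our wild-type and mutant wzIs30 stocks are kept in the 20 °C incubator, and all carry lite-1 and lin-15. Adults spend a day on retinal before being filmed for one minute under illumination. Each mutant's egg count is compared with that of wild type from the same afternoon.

1. Mate wzIs30 homozygous males to otherwise identical hermaphrodites without the transgene, for mutant and control alike. Two copies can disrupt HSN development, and matched controls will not cancel this if the mutant is more susceptible.
2. Select fluorescent late L4 daughters for testing. Paternal YFP identifies heterozygotes, which still respond readily.
3. Examine HSN cell bodies, processes and vulval synapses in each genotype. Malformed neurons can lower counts without any signaling fault.
4. Cross afresh for each assay, because self-fertilization restores homozygotes.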